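What if a control does something? Antiviral coatings are scored against bare steel, yet during long wet contact some steel sharply reduces recoverable virus by itself. A working coating then looks useless until it is compared with plastic.

Likewise, neuroscientists tagging pain-responsive neurons in mice use a saline injection as their baseline. Handling and the needle excite the same brain region, so early tagging inflates control counts and narrows the contrast. Both baselines already contain part of the outcome.

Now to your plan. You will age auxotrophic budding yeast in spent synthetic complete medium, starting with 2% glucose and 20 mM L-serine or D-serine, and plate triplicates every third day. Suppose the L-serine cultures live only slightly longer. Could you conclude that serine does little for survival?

Your only baseline is itself a large addition, and any good it does gets subtracted. D-serine is your steel or needle, so you risk dismissing a substantial benefit.

In these conditions D-serine does nothing at 5 mM but extends lifespan at 10–30 mM, though less than L-serine. Nobody knows why: it cannot replace L-serine nutritionally, and at 10 mM it leaves pH unchanged. The evidence covers one strain, so run both isomers at 5, 10, 20 and 30 mM beside untreated cultures. At each dose, take L minus untreated as the total benefit, D minus untreated as the control's activity, and L minus D as the stereospecific advantage.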